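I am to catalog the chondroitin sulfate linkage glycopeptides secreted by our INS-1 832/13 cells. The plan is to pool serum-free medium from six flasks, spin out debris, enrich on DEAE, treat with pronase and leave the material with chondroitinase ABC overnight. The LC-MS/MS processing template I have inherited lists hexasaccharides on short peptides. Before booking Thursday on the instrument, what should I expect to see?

As written, this could give me mostly octasaccharides, and my template would report none of them. That shift occurs in pronase-digested material from this very line. Even spun, serum-free medium can contain nucleic acids, which follow the chains through DEAE and can inhibit the lyase and crowd the chromatogram. I can't predict the proportion, which probably depends on nucleic acid load and enzyme dose.

So I need a nuclease step ahead of the lyase. Each 20 µg of glycosaminoglycan gets 20 mU benzonase for 2 hours at 37 °C in 50 mM Tris-HCl, pH 8.0, with 1 mM CaCl2 and 2 mM MgCl2. Then I heat-inactivate, spin for 2 minutes at 500 × g, and give the supernatant three water washes on a 10 kDa filter, each 5 minutes at 5000 × g.

That restores digestion, although some longer stubs may remain. I'll extend the template to cover six to fourteen sugars, with sulfated and sialylated variants, and set aside three hours on Wednesday for the cleanup.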